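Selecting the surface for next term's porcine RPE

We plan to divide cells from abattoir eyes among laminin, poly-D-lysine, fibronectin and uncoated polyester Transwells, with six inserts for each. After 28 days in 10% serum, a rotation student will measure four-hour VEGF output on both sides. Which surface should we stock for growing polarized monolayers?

1. Save the inserts after sampling. VEGF can favor bare membrane, because laminin reads nearly even and poly-D-lysine reads backwards despite having polarized cells.
2. Stain bestrophin-1 before rejecting anything. In 10 µm cryosections at 63×, basolateral intensity/area divided by apical intensity/area should top one.
3. Compare resistance and cell shape, as all four surfaces should pass staining.
4. Unless those argue otherwise, stock laminin (20 µg/mL, 100 µL/cm²). Switching to 5% serum after three days roughly triples its final resistance, so confirm the staining at 5% and make that schedule standard.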